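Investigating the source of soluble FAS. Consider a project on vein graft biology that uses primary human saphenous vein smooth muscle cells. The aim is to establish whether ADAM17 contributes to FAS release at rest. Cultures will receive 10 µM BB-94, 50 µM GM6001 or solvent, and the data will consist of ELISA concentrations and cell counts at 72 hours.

This design alone cannot exclude ADAM17. At these doses, both inhibitors suppress FAS release from human vascular smooth muscle cells only weakly, even though ADAM17 knockdown suppresses it. A weak response should therefore be followed by knockdown.

Use two independent lentiviral shRNAs and a non-targeting control, each in its own culture. Transduce with magnetic assistance at one infectious unit per cell. After 48 hours, select with 1.2 µg/ml puromycin for 48 hours, and then rest the cells for 48 hours. Confirm loss of ADAM17 by western blot. Harvest medium after a further 72 hours, and normalize its FAS content to cell number. A lysate blot is no substitute, since cellular FAS does not rise detectably as release falls.

The evidence covers one receptor, one cell type and one dose of each drug, and does not establish that knockdown performs better under matched conditions. Ineffective blockade of cleavage and indirect effects of knockdown are both plausible explanations. Where both shRNAs reduce release, retain ADAM17, and test rescue, splice forms and vesicles before describing it as the cleaving enzyme.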